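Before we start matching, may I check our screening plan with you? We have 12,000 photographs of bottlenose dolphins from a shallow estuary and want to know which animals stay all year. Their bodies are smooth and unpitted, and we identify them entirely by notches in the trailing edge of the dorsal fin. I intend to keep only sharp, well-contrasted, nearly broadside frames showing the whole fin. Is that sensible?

Yes, go ahead. A broadside rule loses evidence when animals are recognized by depressions in the body, such as healed cookiecutter bites, which can stand out better from an angle. Your dolphins are recognized solely by fin outline. Turning foreshortens that outline and can conceal notches, so oblique frames would invite mistakes. Score focus, contrast, angle and fin visibility together, exclude the poor frames, and select each dolphin's best fin image per encounter. Apply the same cutoff in every season, and have two examiners agree on each match.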